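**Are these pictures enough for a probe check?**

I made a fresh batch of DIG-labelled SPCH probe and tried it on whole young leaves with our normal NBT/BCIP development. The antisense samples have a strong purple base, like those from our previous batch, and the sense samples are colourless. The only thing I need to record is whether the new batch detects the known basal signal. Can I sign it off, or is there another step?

Sign it off, and file the antisense and sense photographs with your development conditions. Colour staining becomes risky when you use blank tissue to decide where SPCH stops or how far it overlaps MUTE, since isolated positive cells may not show. For those questions you would want tyramide fluorescence, Calcofluor in ClearSee and a confocal. You are only asking whether the known basal signal is detected, and broad, strong patterns are what NBT/BCIP handles well. Any unseen cells elsewhere would leave your conclusion unchanged.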